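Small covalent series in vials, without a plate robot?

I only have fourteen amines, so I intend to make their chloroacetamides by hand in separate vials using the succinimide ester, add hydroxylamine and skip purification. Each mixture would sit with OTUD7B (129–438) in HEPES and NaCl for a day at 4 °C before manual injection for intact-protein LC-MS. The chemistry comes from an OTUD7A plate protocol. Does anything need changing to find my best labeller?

Yes, drop the hydroxylamine. Your OTUD7B construct loses its MS signal with quenched chloroacetamide mixtures, even though OTUD7A tolerates them. The basis is what turns up during screening, not a controlled experiment. Vials deliver the same mixture to the protein as plates do.

Add one vial of plain DMSO and one of reagents without amine, because unquenched ester can modify protein amines and may boost apparent labelling. Test all fourteen unquenched, throw out any that label repeatedly, and confirm with purified material those that outperform their parent fragment on OTUD7B.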